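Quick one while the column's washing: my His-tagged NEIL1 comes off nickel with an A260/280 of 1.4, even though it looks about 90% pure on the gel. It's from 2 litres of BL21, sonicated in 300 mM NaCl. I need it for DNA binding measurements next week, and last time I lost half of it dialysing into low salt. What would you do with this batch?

I'd keep the batch and clean it up with a high salt nickel wash followed by heparin. A ratio of 1.4 means bound nucleic acid, which Coomassie won't show and which would compete in your binding measurements. You're aiming for about 0.6, blanked against the matching imidazole buffer.

If the protein is still on the column, wash now with 10 to 20 column volumes containing 1 M NaCl and 20 mM imidazole, until A260 levels off, then return to 300 mM salt and elute. If it's already off, dilute the imidazole to 20 mM or less with high salt buffer and rebind it.

Next, dilute to about 150 to 200 mM NaCl just before loading onto heparin, using 20 mM HEPES pH 7.5, 10% glycerol and 1 mM DTT. Run a gradient to 1 M over 20 column volumes and pool by ratio as well as by gel. SP Sepharose also works. Save the flow-through, as protein still carrying nucleic acid may not bind.

If the ratio stays above about 0.7, treat with Benzonase at 25 U/ml and 2 mM magnesium chloride overnight in the cold, at about 150 to 200 mM salt, then repeat the heparin. I'd keep this as the fallback because carryover can degrade your probe, so check the final protein against undamaged DNA.

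Skip the low salt dialysis, which probably precipitated your protein last time. Desalt or gel filter into the same HEPES buffer with 300 mM NaCl, and snap freeze small aliquots at 1 to 2 mg/ml. Dilute to 100 to 150 mM salt only in the assay, keeping the final salt constant across the titration. Use Bradford to track recovery until it's clean, because nucleic acid inflates A280 and will make your losses look worse than they are.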